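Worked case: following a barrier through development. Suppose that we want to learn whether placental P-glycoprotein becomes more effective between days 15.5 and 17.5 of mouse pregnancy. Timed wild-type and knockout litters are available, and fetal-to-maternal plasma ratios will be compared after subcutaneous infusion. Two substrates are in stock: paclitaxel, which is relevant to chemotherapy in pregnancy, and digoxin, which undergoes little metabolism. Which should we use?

Begin by tracing the paths through the tissue, since the transporter here is buried inside a composite barrier. A pump controls distribution only to the extent that molecules pass through its membrane. If some can go around, its apparent contribution is compressed, along with any change in that contribution.

The mouse placenta has two syncytial layers, with P-glycoprotein on the membrane of the second that faces the first. Gap junctions connect their interiors. Digoxin, being narrow and poorly permeant, is thought to cross through these, although the route is inferred. Its knockout effect is small at both ages, so it would suggest a weak barrier and could hide a change in either direction. Its good record in brain gives no warning of this.

Choose paclitaxel. With this wide, lipophilic molecule, expect a knockout effect of roughly three- to sevenfold, but do not assume that the pump strengthens with age, since its protein level falls somewhat towards term. Infuse roughly 3 µg/h for 48 hours before each sampling day, and verify a plateau. Use fetal plasma, since whole fetuses contain P-glycoprotein of their own.

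Binding must also be measured, because fetal albumin triples over these two days and can shift total concentrations by itself. Run equilibrium dialysis for every age and genotype, then multiply each total ratio by the fetal unbound fraction over the maternal one.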